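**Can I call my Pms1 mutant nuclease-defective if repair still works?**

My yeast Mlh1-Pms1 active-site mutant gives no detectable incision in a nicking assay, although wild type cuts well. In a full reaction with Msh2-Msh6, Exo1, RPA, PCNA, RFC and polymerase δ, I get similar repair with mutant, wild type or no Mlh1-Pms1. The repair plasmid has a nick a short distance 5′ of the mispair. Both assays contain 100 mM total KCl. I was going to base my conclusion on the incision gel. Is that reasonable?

Yes, use the incision gel and report the mutant as nuclease-defective under your conditions. Quantify the cut strand in three or more experiments, remove the background measured without Mlh1-Pms1, and normalize to wild type treated the same way.

Normal repair alongside poor nicking does sometimes point to a buffer effect. In 3′ nick-directed reactions that truly require Mlh1-Pms1, 100 mM KCl can cover up an activation defect that shows at 140 mM. In that situation you would run both assays at both totals before trusting the repair result.

Your nick, however, is on the 5′ side. Exo1 can enter there and digest 5′ to 3′ through the mispair without any additional incision, and your reaction without Mlh1-Pms1 confirms that the complex is dispensable. Your mutant also fails to cut at the very salt concentration used for repair. There is therefore no rescued endonuclease activity to investigate with a salt series.

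Present the repair as the expected endonuclease-independent reaction, and give the nick position in the figure legend.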